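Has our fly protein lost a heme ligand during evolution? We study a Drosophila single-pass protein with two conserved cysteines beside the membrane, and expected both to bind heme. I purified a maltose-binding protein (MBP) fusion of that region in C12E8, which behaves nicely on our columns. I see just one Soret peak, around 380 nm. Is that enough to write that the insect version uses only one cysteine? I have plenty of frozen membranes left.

Best answer: Not yet, because you have only seen the protein in C12E8. Some detergents can turn a two-cysteine site into a one-cysteine site with the heme still aboard. Good column behavior tells you nothing about that.

The experiment that matters most is a side-by-side purification including Triton X-100. Make the Triton fresh and refrigerate it away from light to limit peroxides, which distort heme spectra. Thaw your membranes into 50 mM Tris (pH 7.4) and 150 mM NaCl. Give one portion 1% Triton and another 2% dodecyl maltoside (DDM), and carry a third through your C12E8 conditions. After an hour at 4°C, spin for 30 minutes at 40,000 × g.

Equilibrate and wash the amylose columns in the corresponding detergent, dropping to 0.1% for Triton and 0.2% for DDM. Elute with the same buffers plus 10 mM maltose. DDM is workable if your MBP is a tighter-binding engineered version. Blank each sample with its own elution buffer, and use a detergent-compatible protein assay because Triton swamps 280 nm.

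Now look at the shapes. Two thiolates typically give peaks around 370 and 450 nm, and a mere shoulder at 450 nm may mean that such a site is partly broken. Thiolate plus nitrogen gives roughly 360 and 421 nm. Your lone peak could be one thiolate, but it could also be free hemin.

If only one detergent keeps a six-coordinate spectrum, use it to purify cysteine mutants alongside the wild type. Look for altered bands even if the mutants stay colored, and publish every detergent's result. Also check that heme follows protein through gel filtration, test an aliquot with imidazole for the 360/421 nm pair that supports a remaining cysteine, and get electron paramagnetic resonance confirmation.

Evidence for this effect is slim, and your preparations may all agree. Even then, you won't have established coordination in fly membranes or which subunits supply the ligands.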